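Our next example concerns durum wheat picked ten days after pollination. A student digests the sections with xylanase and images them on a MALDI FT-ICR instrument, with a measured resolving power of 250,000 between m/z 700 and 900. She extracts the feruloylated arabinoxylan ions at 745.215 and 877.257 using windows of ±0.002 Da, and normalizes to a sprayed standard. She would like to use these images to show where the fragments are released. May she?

Yes, she may. Recall that grain this young is strongly acetylated, and that acetylated oligomers place M+2 isotopes about 0.01 Da from these targets. An ordinary TOF merges the signals, which is why it calls for acetylxylan esterase in the digest. Now look at her resolving power. Separation requires around 70,000, and she has more than three times that, with windows narrow enough to exclude the neighbors. Her images already represent the feruloylated ions, so she can use them without another enzyme.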